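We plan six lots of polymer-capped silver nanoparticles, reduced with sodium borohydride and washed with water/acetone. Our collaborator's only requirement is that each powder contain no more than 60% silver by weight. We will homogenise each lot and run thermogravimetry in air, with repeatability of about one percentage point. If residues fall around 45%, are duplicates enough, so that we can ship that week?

Replicates address scatter, so first ask whether letting a whole residue stand for one element introduces a bias that matters. Such totals run high when other material is included. Your route can indeed leave sodium borate, which acetone precipitates and heating fails to remove. Someone calculating a dose from that residue could deliver too little silver.

You, however, only have to show that silver is below a limit. Borate can only add to the residue, so a powder leaving 45% contains at most 45% silver, however much salt is present. Your margin is also about fifteen times your repeatability.

Duplicates are enough, and you need no further analysis or washing. Run them as planned, report each residue as showing silver below 60%, and ship on schedule.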